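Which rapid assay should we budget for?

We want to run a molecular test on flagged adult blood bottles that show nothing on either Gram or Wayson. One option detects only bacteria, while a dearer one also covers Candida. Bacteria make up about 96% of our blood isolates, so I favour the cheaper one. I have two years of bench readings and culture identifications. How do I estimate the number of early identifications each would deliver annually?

Work out what grows from the bottles you will actually test before comparing assays. Your 96% mostly describes organisms that the smears already reveal. Wayson picks up most Gram-negative bacteria overlooked on Gram but few of the overlooked yeasts, so a bacteria-only assay could forfeit about half of the available identifications.

Using the original bench readings, tally each organism group as visible on Gram, first visible on Wayson, or invisible on both. Give Candida albicans its own row. Divide the last tally by the group's total to obtain its double-miss rate.

For each group, calculate expected annual isolates × double-miss rate × assay sensitivity, entering zero sensitivity for anything off the panel. Add these products to get that assay's yield. Verify sensitivity in smear-negative broth, where organisms may be sparse.

For cost, count every double-negative bottle, because most will grow nothing yet still consume a test. Then compare cost per early identification.

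The yeast share is not well established across hospitals, so base the purchase on your tallies, adding older records if they are small.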